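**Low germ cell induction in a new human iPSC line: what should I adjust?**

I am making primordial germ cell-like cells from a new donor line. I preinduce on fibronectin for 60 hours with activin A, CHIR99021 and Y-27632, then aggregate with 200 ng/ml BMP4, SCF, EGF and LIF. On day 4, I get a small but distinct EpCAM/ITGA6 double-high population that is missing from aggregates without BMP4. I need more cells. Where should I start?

Most people would first hold BMP4 at 200 ng/ml and vary the length of preinduction, and that is the right move here.

I would answer differently if your fibronectin step contained BMP4 alongside the WNT agonist. Following that combination, certain lines do worse the more BMP4 their aggregates receive, and wells with none must be evaluated as a possible production condition. Your CHIR99021 is paired with activin A, however. Your cells first meet added BMP4 at aggregation, so they need it there, and your wells without it remain a valid negative control.

Human lines differ in when they are most responsive, and 60 hours may be too late for yours. Stagger the plating so that cultures preinduced for 36, 42, 48 and 60 hours are aggregated together, with identical cell numbers and medium. Include a minus-BMP4 control for each.

On day 4, compare the double-high fraction and multiply it by live cells per aggregate to get yield. Repeat the best timing, and stain sorted cells for SOX17 and TFAP2C before scaling up.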